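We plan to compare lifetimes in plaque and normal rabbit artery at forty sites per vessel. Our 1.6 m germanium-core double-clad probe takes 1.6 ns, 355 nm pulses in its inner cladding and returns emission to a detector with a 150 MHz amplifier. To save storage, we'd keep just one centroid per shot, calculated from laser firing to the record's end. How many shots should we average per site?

Before counting shots, consider that your saved number pools light from everything the laser touches. An unwanted emitter in the same band produces a bias that repetition only makes more precise. People who follow gel crosslinking by fluorescence face this when the tissue matrix in the gel loses its own glow, possibly by oxidation, so every replicate reads low.

For you, the extra emitter is the fiber. If it supplies a tenth of the signal, lifetimes fall by about 1.6 ns, and dimmer sites lose more. Plaque could seem to differ in lifetime simply because it differs in brightness, and stored centroids alone couldn't repair that.

Fortunately, with your launch the fiber's fluorescence is concentrated at the input end. It arrives as a burst roughly 16 ns before the tissue light, which needs a round trip. Set a gate before reducing any data, opening in the valley and spanning the whole rise plus five to seven lifetimes. Save pilot waveforms to check that saline is flat there and that lifetime holds steady with distance. Then measure the gated single-shot standard deviation, divide it by your desired standard error, and square the result to get your shot count.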